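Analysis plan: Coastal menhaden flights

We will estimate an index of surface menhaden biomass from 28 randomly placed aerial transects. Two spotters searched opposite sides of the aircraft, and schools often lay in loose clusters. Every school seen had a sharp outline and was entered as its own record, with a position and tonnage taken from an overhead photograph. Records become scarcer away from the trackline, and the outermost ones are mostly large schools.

The natural first choice is a detection function with school biomass as a covariate. That choice misleads when spotters divide nearby clusters and combine distant ones, producing fewer, larger sightings without losing any fish. Here, each record is one distinct school at any range, so regrouping cannot explain the pattern.

We will therefore use ordinary distance sampling. We will compare half-normal and hazard-rate models by AIC, check fit, and calculate D = Σ(B/p)/(2wL), using school biomass B, detection probability p, truncation distance w and total line length L. Intervals will come from bootstrapping transects.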